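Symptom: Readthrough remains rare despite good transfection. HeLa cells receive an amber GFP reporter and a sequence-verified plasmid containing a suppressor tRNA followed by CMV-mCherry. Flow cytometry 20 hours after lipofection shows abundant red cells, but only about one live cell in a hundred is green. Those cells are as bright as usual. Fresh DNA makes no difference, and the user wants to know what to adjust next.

The CMV promoter sits on the tRNA plasmid. Strong Pol II activity there can leave severalfold fewer cells with detectable Pol III output, sometimes under 2%, without noticeably changing red counts or the brightness of the remaining green cells.

Remove the marker cassette and co-transfect it instead. Avoid spending time inverting it, because convergent constructs suffer like tandem ones. If one vector is essential, test a weaker promoter. Judge either repair by the green percentage of all live cells against an equimolar tRNA-only control, since neither is guaranteed to restore output.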